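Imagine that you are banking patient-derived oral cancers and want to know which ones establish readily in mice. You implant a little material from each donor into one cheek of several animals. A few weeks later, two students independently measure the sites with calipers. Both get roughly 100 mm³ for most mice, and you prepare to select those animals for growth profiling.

You could be counting failed grafts as successes. Cheek muscle with almost no tumor can give that reading, and your students can agree because both measured muscle. Dividing later sizes by it would also make fast growers look slow.

So scan the heads by CT, and let software subtract each mirrored healthy side. Select only animals whose excess clearly exceeds what tumor-free mice and repeat scans produce, and follow them by imaging. If you have no scanner, follow every animal from a fixed day and compare later absolute volumes, leaving out ratios.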